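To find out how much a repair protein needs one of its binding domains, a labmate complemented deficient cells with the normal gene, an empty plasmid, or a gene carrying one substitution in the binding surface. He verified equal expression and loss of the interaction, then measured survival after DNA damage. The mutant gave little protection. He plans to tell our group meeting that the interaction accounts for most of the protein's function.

His result shows that this particular mutant works badly, which may exaggerate the need for binding. Polη illustrates the danger: point mutants in its ubiquitin-binding domain can reach chromatin poorly and protect against UV far less than a nuclear-targeted truncation missing that entire domain.

I would ask him above all to delete his domain, provided folding and core activity survive, and to restore any lost nuclear localization signal. Other motifs removed by the cut need their own full-length mutant controls. He should also blot chromatin fractions from damaged and undamaged cells for each construct. To uncover redundancy, he should disable possible backup motifs, like the PCNA-binding boxes of Polη, with and without the domain.

Each construct's loss of rescue is (wild type − construct)/(wild type − vector), using doses that leave 37% survival. Should the substitution give both poor chromatin association and worse rescue than the deletion, his estimate must come from the deletion and its matched control. Even that figure is approximate, because deletions can bypass regulation.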